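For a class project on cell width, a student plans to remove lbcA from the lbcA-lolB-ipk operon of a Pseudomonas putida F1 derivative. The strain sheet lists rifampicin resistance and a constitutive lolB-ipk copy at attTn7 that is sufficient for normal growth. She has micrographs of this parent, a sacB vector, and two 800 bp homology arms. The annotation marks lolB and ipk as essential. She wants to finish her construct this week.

**1. What would a hasty design get wrong?**

It would add a permanent resistance cassette just because essential genes follow the target. That precaution belongs where the operon is their only source. There, even an in-frame deletion can remove an internal promoter or destabilize the message, and a co-oriented cassette with its own promoter may keep the cell alive.

**2. Which detail decides the matter here?**

The copy at attTn7 already supplies enough LolB and Ipk. Removing sequence inside lbcA cannot cut off that supply, so a cassette would use up a marker for no benefit. The usual unmarked in-frame deletion is the right choice.

**3. How should she proceed?**

She should join the arms in frame, preserve the translation signals of lolB, select integrants, and counterselect on sucrose. If the deletion has no fitness cost, she can ideally expect about half of the second crossovers to carry it. After confirming the deletion and vector loss, she should compare widths with the same attTn7 parent and test whether lbcA alone reverses any difference.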